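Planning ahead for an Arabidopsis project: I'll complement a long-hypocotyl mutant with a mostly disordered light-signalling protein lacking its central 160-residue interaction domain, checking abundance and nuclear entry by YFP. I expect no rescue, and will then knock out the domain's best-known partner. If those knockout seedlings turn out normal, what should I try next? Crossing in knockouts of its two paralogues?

Best answer. Your whole choice of partner would rest on the failure of a protein with a large hole in it. In modular proteins, the damage from such a hole can extend to sequence beyond its edges, so the missing piece gets credit for its neighbour's work.

I can only suspect this for your protein, but it would explain both failed rescue and normal knockout seedlings. Bright nuclear YFP wouldn't rule it out, and you could spend generations making a triple mutant in the wrong family.

Check the assignment before crossing. Transform with a gapless series of 10- to 25-residue deletions running through the domain and out into both flanks, and with nested N- and C-terminal truncations. If only a flanking deletion prevents rescue, and a fragment carrying that flank rescues without the domain, look for partners of the flank. If a small deletion within the domain prevents rescue, your first idea gains ground. Either way, put unrelated sequence of the same length into the critical gap before picking genes to knock out. If hypocotyls are short again, that stretch is probably a spacer, whereas continued failure suggests that its sequence matters.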